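It is easy to call the inhibitor MG132 useless in fly S2 cells, since they complete division when dosed at the moment that arrests some human cells. In fact they need it half an hour to an hour earlier, probably owing to slow uptake.

It is equally easy to call a phage library empty of sugar binders after three rounds of selection. Rare binders can need six or more, possibly because they grip weakly and multiply slowly. Both verdicts allow a slow process only the customary time.

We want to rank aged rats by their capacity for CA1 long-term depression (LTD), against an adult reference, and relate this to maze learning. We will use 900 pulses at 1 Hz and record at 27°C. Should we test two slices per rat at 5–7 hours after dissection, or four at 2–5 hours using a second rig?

The second option buys replication by testing early, when laggards look like failures. Hours since dissection stand in for the drug's lead time and the selection rounds. Rats with slowly readying slices would rank as deficient, and extra slices would not correct that.

Take the first option. Expect almost no 1 Hz LTD before three hours, and an aged shortfall at 3–5 hours that mostly fades afterwards. Hold slices at 28–30°C, start trains at 5–7 hours, and balance times across ages and maze scores. Before ranking any animal, confirm in a pilot that adult and aged LTD have both stopped rising.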